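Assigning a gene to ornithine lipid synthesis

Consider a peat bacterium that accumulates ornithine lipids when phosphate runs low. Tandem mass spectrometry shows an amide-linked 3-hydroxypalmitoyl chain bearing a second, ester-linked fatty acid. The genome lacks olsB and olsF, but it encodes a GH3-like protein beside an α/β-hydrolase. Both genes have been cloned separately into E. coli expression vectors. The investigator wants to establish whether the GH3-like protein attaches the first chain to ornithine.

Two choices largely determine whether activity will be seen. The first is to begin with supplemented lysate. Analysing lipids from the expression culture is easier, but a functional GH3-like enzyme may yield nothing detectable there. A shortage of free fatty acid is one unproven explanation, and supplementing the medium may fail because imported acids become acyl-CoA.

The second is to offer a non-hydroxylated acid as well. Despite the structure of the finished lipid, 3-hydroxypalmitate can give a much fainter signal than palmitate.

1. Adjust cell-free extracts of the expression and empty-vector strains to about 1.5 mg/mL protein.
2. In separate tubes, dry 10 µL of 200 mM palmitate or 3-hydroxypalmitate with 100 µL of 0.1% Triton X-100. Take up in Tris buffer and sonicate for 20 minutes.
3. Add 100 µL extract and bring to 200 µL with final concentrations of 50 mM Tris (pH 8), 5–10 mM ATP and 10 mM MgCl₂. Include 35 µM radiolabelled ornithine for thin-layer chromatography, or try 1 mM unlabelled ornithine, an unvalidated level, for LC-MS.
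4. Hold at 30°C for 30–60 minutes. Quench with 500 µL methanol and 250 µL chloroform, and complete a Bligh–Dyer extraction.
5. Combine replicate organic phases for LC-MS. Subtract 18.011 from the summed substrate masses to obtain the neutral product mass. N-palmitoyl ornithine appears at [M−H]⁻ 369.312 or [M+H]⁺ 371.327. Inspect hydroxy acid reactions for diacylated lipid too, which host enzymes appear to form.

A genuine product is missing from the vector control and declines steeply when ATP, magnesium or fatty acid is withheld. Next, add hydrolase lysate to a hydroxy acid reaction. If the pair completes the pathway, mature lipid should predominate. Confirm by deletion in the peat bacterium where feasible.

This guidance rests on qualitative evidence from one enzyme, so establish each homologue's preferences by varying chain length and amino acid.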